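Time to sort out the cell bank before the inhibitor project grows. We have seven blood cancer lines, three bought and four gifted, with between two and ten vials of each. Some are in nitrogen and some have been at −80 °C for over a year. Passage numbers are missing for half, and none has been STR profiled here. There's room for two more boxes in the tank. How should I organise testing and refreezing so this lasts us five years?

I'd make a master and a working bank for each line, aiming for 6 master and 16 working vials. That is 154 in total, which fits two 81-place boxes. First list what you have, and move the best −80 °C vials into nitrogen, since viability declines at that temperature.

Revive two or three lines at a time, starting with those the project needs most and those held only at −80 °C. Choose the earliest documented vial, preferably from nitrogen, and leave at least one untouched. Grow them in quarantine without antibiotics, with separate medium bottles. Sluggish thaws often recover better in 20% serum and a small volume. For lines down to two vials, freeze a couple of backups as soon as they grow.

Test for mycoplasma by PCR after a week or two, and send all seven for STR profiling, checking against Cellosaurus. Confirm any mutation or fusion your project relies on too. Replace misidentified or infected lines, reserving mycoplasma treatment for irreplaceable ones. If a gifted line is central to the project and has no history, buying it is worthwhile, because STR won't reveal most drift. Otherwise, record the passage as unknown and count from your thaw.

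Freeze masters in log phase at over 90% viability, with about 5 million cells in 1 ml of 90% serum and 10% DMSO. Cool at 1 °C per minute to −80 °C and transfer to nitrogen within a few days. Thaw one master to check recovery and expand it into the working bank, then test one working vial for recovery, mycoplasma and STR. Record a reference inhibitor IC50 at this point.

Replace running cultures every two to three months, test them monthly for mycoplasma, and rebuild from a master when four working vials remain. Heavily used lines will need one or two rebuilds over five years. Keep a shared vial log, and put two masters per line in someone else's tank in case yours fails.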